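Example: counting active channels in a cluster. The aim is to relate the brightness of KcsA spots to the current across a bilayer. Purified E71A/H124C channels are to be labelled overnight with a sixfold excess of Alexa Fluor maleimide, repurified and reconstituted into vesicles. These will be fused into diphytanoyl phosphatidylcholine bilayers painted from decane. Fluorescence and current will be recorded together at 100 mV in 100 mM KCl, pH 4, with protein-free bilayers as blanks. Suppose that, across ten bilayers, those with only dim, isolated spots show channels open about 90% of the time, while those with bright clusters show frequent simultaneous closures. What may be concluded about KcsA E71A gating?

We may conclude that isolated E71A channels are open most of the time, and that clustering is associated with coupled gating, in which several channels close together.

The E71A substitution largely removes inactivation at the selectivity filter, and pH 4 holds the intracellular activation gate open. An open probability near 0.9 is therefore what we expect from a channel acting alone. If clustered channels behaved the same way independently, the current would nearly always fall by one unitary step at a time. Two given channels would both be closed about 1% of the time, and three about 0.1%, and they would begin those closures at the same instant more rarely still. Frequent, abrupt drops of several unitary currents indicate that the channels are influencing one another.

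One might wonder whether the cysteine and dye cause this behaviour, since residue 124 lies near the activation gate. However, the isolated and clustered channels carry the same mutation and come from the same labelling procedure, so a direct effect on gating would appear in both. The isolated channels also show the high open probability expected of unlabelled E71A, which indicates that the modification has left their gating substantially intact. For the dye to explain the difference, it would have to link the gates of neighbouring channels while having no evident effect on its own, an unlikely role for a charged, water-soluble label on a flexible linker. It does not change our reading.

The protein-free blanks check that the spots and current steps come from the added channel preparation, and recording both signals together ties each gating pattern to the arrangement present in that bilayer. Dividing the size of a concerted closure by the unitary current gives the number of channels closing together, which can then be compared with the number estimated from spot brightness.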